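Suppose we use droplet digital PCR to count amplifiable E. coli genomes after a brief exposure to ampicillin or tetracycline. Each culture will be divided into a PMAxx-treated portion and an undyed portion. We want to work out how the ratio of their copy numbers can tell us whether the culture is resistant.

Dyed copies divided by undyed copies gives the fraction escaping dye. Equating that with survival assumes dye enters only drug-inhibited cells. In LAMP and qPCR tests, this assumption fails in two ways: Gram-negative enhancer silences resistant cells after ampicillin, while dye alone leaves susceptible cells amplifiable after tetracycline. Droplets would probably inherit both errors, which drug-free live and heat-killed controls miss.

Therefore, compare both treatments on known resistant and susceptible strains, with and without drug, expecting to need enhancer only for tetracycline. Adopt whichever silences only exposed susceptible cells, and include both exposed strains in every run.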